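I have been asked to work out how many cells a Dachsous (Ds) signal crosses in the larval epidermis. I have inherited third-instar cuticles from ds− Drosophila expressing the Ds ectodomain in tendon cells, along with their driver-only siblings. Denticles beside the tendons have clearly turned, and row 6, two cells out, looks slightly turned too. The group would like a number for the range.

Before I write "two cells", I need to know whether row 6 would move without signalling. Distant rows can shift even in larvae lacking Fat (Ft), where Ds has no partner. I'll drive the same ectodomain in ft− larvae and raise ft− driver-only siblings too, since the two mutants start with different patterns. For each row's polarity, I'll calculate (ds− expressing − ds− baseline) − (ft− expressing − ft− baseline), with a confidence interval across larvae. Row 6 counts only if a clear excess toward the tendon remains and row 5 also responds.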